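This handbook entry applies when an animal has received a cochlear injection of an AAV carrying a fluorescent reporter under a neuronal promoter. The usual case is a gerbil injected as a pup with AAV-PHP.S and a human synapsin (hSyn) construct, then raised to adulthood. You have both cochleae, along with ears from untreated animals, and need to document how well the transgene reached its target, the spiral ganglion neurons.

1. Plan to score inner hair cells (IHCs) too. Despite hSyn, neonatal delivery can label most of them. Evidence is limited to small gerbil groups at one titre, so check each vector.
2. Fix for one hour in 3.7% formaldehyde, then soften the bone for seven days in 0.12 M EDTA.
3. Cut 220 µm vibratome sections perpendicular to the modiolus. This matters most, because it displays IHC rows beside their neurons. Thin mid-modiolar sections catch too few IHCs to establish specificity.
4. Stain for the reporter, parvalbumin (neurons) and calretinin (IHCs). Allow 72 hours for primaries and 48 for secondaries to penetrate. Use position too, since some neurons contain calretinin.
5. Clear the tissue so that you can collect 30 µm confocal stacks from each turn.
6. Count total and positive neurons per volume, and IHCs per 100 µm. For consistency, call IHCs positive above the non-neural background mean plus two standard deviations.
7. Report positive/total, total/control and positive/control densities, using untreated animals as controls, because percentages alone hide cell loss.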